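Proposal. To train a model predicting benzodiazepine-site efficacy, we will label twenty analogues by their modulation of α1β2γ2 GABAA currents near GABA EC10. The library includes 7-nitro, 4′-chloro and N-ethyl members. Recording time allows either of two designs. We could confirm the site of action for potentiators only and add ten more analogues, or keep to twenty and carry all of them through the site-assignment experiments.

Review. The first design lets an aggregate reading decide what gets examined further. Aggregates mute a change in one component whenever the others stay put or oppose it. Microbiologists who dissolve all the biofilm stain in a well can likewise miss growth on the bottom because the surface ring overwhelms it.

Your component of interest is classical-site potentiation, and inhibition elsewhere could actually subtract from it. Some 4′-chloro compounds probably appear flat for this reason. Your model could then learn that this substituent removes efficacy when it instead adds a second action.

I favour the second design. Give every flat or inhibitory analogue complete curves, 1–3000 nM, with and without 3 µM flumazenil to block the classical site. Collect at least four independent experiments, corrected for rundown. Where a flat compound pushes current concentration-dependently below that with GABA plus flumazenil, label it "consistent with opposing actions" and keep it out of the inactive class.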